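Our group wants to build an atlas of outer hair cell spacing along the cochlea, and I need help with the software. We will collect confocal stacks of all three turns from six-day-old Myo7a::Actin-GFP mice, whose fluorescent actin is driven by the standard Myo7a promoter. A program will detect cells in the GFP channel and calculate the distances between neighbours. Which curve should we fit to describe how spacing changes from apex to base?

Fix cell detection before fitting anything. At this age in this line, outer hair cell GFP is weak apically, occasional in the middle and essentially absent basally, so your program would mistake unlabelled cells for gaps. Counterstain a few cochleae for the hair cell marker MYO6 and image with fixed settings. In each turn, divide GFP-positive cells by MYO6-positive cells, separately for inner and outer hair cells. Any replacement promoter would need that same test. Since your atlas needs only positions, detect cells in the MYO6 channel and choose the curve from those distances.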